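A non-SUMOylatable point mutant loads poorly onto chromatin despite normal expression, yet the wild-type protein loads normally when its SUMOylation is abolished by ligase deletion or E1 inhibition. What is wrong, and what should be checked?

Most likely the mutation itself causes the defect. If wild type loads without SUMO, the substitution probably disturbs folding, DNA binding or a partner interaction. Alternatively, it removes another modification at that lysine, such as ubiquitylation or acetylation.

The most informative test is to disrupt SUMOylation while keeping the lysine. If the site fits the consensus, change the acidic residue two positions downstream to alanine and confirm that modification is lost. Normal loading would show that the lysine matters independently of SUMO. If the original substitution was alanine, also try arginine to preserve the charge.

Next, check that the treatments really abolish modification, since a small, transiently SUMOylated pool could suffice. Ubc9 can modify consensus sites without a ligase, and protein loaded before E1 inhibition may simply persist. Use a denaturing His-SUMO pulldown, and inhibit before loading begins in synchronised cells.

Compare both proteins with and without inhibitor in one fractionation, with histone and tubulin controls. If the mutant stays defective, check nuclear localisation, partner binding and thermal stability, then look for other modifications on wild type by mass spectrometry. A SUMO fusion is a useful fallback, although failure to rescue proves little. For now, do not attribute the phenotype to lost SUMOylation.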